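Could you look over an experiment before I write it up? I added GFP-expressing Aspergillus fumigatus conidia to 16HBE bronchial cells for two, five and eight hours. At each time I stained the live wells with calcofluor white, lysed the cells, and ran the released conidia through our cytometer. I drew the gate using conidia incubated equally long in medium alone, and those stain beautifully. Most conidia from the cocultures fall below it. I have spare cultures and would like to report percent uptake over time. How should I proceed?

Repeat the time course with confocal z-stacks, and score uptake by where each conidium lies. Conidia sharing a well with epithelial cells can stain weakly while still outside, so your gate could make slight uptake look nearly complete. The cells suppress conidial metabolism, which probably leaves less stainable wall, although that link is unproven. Your controls never experience this, so neither matching times nor applying a correction formula will help.

Use GFP to locate the conidia, and keep serum constant. At each time, wash, fix, and label membranes with red fluorescent wheat germ agglutinin at 5 µg/mL for 30 minutes. Image the full cell depth. In orthogonal views, accept a conidium as internal only if it lies wholly within the cell boundary.

Score 100–200 cell-associated conidia per well, with three wells in each of three independent experiments. Report 100 × internal / (internal + surface-bound), which describes the conidia remaining after washing. Include macrophages as a positive control.

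To test your original assay, stain a parallel live well with calcofluor and see whether visibly external conidia are dim.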